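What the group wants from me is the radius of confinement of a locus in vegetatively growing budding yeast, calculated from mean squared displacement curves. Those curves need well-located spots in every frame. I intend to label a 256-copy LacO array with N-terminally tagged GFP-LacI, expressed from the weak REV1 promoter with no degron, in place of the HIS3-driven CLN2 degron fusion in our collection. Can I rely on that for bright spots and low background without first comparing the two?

Yes. This is the organism, array and fusion for which the choice is established. Stable GFP-LacI from REV1 has about as little background as the CLN2 degron version, and its spots are around 15 times as bright. The degron does remove roughly nine-tenths of the background, but it leaves hardly any spot to follow. I gain nothing by building both strains to confirm that.

The difference carries through to the number I have been asked for. A faint spot is located less precisely, and that error adds an offset to the mean squared displacement. Left uncorrected, it raises the plateau and makes the locus seem less confined. Lost frames also break up the tracks that I need for long time lags. Starting with more signal helps with both problems.

Nor do I have to wait for anyone to explain the dimming, since the weak promoter helps whatever the explanation turns out to be. I will integrate the degron-free REV1 construct, collect the tracks, and fit the curves with the usual term for localisation error.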